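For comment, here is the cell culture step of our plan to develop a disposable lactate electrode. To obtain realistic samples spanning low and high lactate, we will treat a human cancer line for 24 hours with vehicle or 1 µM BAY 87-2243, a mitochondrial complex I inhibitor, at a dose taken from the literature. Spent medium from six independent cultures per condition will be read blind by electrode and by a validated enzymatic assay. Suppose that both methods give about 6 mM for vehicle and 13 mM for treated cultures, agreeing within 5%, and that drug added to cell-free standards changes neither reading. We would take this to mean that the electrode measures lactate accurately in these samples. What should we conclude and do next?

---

Your claim concerns the electrode, so the question is whether it could match the enzymatic assay in these samples without measuring lactate properly.

The drug itself could generate a current or disturb the assay, but adding it to cell-free standards changed neither reading. It might also have effects beyond complex I at 1 µM, or alter cell number. That would matter if you were explaining why lactate rose. Here the cells only supply samples, and the reference assay establishes their lactate content however it arose.

A more relevant possibility is that treated cultures also have less glucose and a lower pH, so an electrode responding to either might distinguish the groups. If you had only shown a higher signal after treatment, that would be a real ambiguity. However, an unrelated response would have to reproduce the reference concentrations at both 6 and 13 mM, within 5%, across independent cultures. With the electrode calibrated on standards, that would be a remarkable coincidence. A substantial constant background or a calibration slope error would likewise have appeared as disagreement.

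Could both methods share a bias? They might use related enzyme chemistry, but the reference is validated, and an interferent would have to shift both by nearly the same amount in two different spent media. Nothing you describe points to one. Blind reading also makes it unlikely that expectation produced the agreement, and six independent cultures per condition are reasonable for this stage of development.

I would conclude with good confidence that, given those results, the electrode measures lactate accurately in these spent media at about 6 and 13 mM, to within roughly 5% of the reference. That is essentially the claim you propose, and it needs no further drug controls or mechanistic work. Run the culture step as written, report the paired readings and their differences, and, if they come out as supposed, move on to the next stage of developing the disposable electrode.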